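Is everything still there after you have isolated what you wanted? When the kinase aPKC is pulled out on beads with its substrate, its bound ADP is probably lost. ATP alone then releases the kinase, making its regulators look dispensable. Reloading ADP reveals their effect. More generally, a recovery step can remove something on which the next step depends.

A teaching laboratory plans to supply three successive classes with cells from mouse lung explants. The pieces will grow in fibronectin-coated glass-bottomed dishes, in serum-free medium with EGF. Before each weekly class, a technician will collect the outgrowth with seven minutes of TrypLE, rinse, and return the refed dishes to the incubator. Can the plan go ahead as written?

Match the parts first.

- Bead isolation corresponds to the enzymatic harvest.
- Bound ADP corresponds to the coating, with no serum to replenish it.
- Seemingly idle regulators correspond to seemingly exhausted lung.
- Reloading corresponds to coating again.

The second and third classes may therefore run short of cells, so the plan needs a pilot.

The known case is serum-free heart explant culture, where short TrypLE exposure can ruin later harvests although the tissue still sheds cells, probably because the fibronectin has been digested. Lung on glass may differ. In half the pilot dishes, follow each collection and rinse with 30 minutes of 10 µg/mL fibronectin in saline. Compare viable cells per milligram at the second harvest, and adopt the step if these dishes do better.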